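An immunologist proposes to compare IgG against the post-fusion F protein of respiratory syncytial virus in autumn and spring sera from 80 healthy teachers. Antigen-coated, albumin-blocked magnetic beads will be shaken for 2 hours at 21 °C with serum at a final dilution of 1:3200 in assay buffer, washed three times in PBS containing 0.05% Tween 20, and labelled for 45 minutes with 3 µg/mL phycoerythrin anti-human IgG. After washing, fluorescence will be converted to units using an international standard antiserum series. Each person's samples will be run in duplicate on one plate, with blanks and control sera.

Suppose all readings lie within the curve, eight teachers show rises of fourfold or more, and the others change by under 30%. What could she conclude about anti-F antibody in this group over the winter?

The obvious reading is that eight teachers boosted their anti-F IgG while the rest stayed roughly stable. Could other serum components have altered binding and mimicked this? They would need to change within one person enough to shift the result fourfold, despite 3200-fold dilution and washing before detection. That is implausible in healthy adults, particularly as stable individual effects cancel between paired samples on one plate. The straightforward reading therefore holds. Eight of 80 teachers (10%) had a real rise, consistent with RSV infection over the winter if they were unvaccinated, and the other 72 showed no substantial change between the two samples.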